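In rat somatosensory slices, paired whole-cell recordings from layer 5A pyramidal cells onto fast-spiking interneurons show excitatory postsynaptic potentials (EPSPs) nearly doubling over 20–30 minutes without treatment, then levelling off. Transmission failures become rarer and the paired-pulse ratio (second EPSP divided by first) falls. The usual early baseline could therefore hide a drug's inhibition, while late measurements can miss facilitation (a ratio above one).

The drift comes from the recorded presynaptic cell, which releases more transmitter. Replacing the pyramidal cell restarts it, whereas replacing the interneuron does not. The pipette may wash out something that limits release, or repeated stimulation may strengthen release.

This happens at two and four weeks of age, at 20–22°C with 2 mM calcium and a chelator-free potassium gluconate pipette solution. Layer 2/3 pyramidal to fast-spiking pairs generally stay stable under the same conditions, so an early baseline suits them. Whether the drift occurs when presynaptic cells are stimulated without being patched isn't established. The same goes for other layer 5 connections, species, areas, temperatures and solutions. In those cases, check untreated recordings before choosing a baseline.

To check, record about five untreated pairs for 50 minutes from presynaptic break-in, evoking two spikes at 10 Hz every 7–10 seconds. Reject recordings whose access resistance changes by more than 15%. Plot EPSP size over time, and compare size, failures and paired-pulse ratio between the first and last ten minutes. Start promptly, because holding the pyramidal cell while searching for partners could make you miss the rise.

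If you need to locate a drift, hold the interneuron for at least 45 minutes and patch a fresh connected pyramidal cell. Separately, keep the pyramidal cell and replace the interneuron. The replacement that restarts the drift points to its source, though not its mechanism.

For drug tests at the layer 5A connection, a workable recipe is to record and stimulate for 30 minutes after presynaptic break-in, then collect 50–100 baseline sweeps and confirm that they are flat. This gives a stable but altered synapse, with the facilitation seen at four weeks mostly lost. Report values from the first ten minutes separately, and compare groups at matched recording times with matched stimulation.

If your untreated pairs stay flat, use an ordinary baseline. If their responses grow, measure initial properties early and test drugs only after the plateau.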